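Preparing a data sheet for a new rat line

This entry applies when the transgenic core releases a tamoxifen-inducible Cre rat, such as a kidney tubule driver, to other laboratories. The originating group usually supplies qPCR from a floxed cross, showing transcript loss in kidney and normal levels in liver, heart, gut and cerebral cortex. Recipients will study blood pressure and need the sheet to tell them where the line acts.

Survey a fluorescent reporter cross before settling the PCR panel, because even a long panel omits structures nobody thinks to collect. In mice, for instance, Ucp1-CreERT2 can recombine in a few choroid plexus cells while target mRNA stays normal in hypothalamus, striatum and peripheral organs outside brown fat. That observation has limited, qualitative support and does not predict this rat's pattern. Each driver needs its own survey.

1. Mate the exact line to a sensitive rat Cre reporter, since lines sharing a promoter can differ.
2. Match users' age, tamoxifen and housing conditions, which can affect recombination. Add Cre-negative and uninduced animals to reveal background and leak.
3. Scan organs broadly, then section, preserving the ventricles and choroid plexus. Imaging reveals rare cells that homogenization dilutes.
4. Test each labeled site separately for the deleted target allele, because reporters may recombine more easily.
5. Name every additional site on the sheet, so users can judge whether their gene acts there and needs confirmation with a second driver.
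6. Until the survey is done, list only tested tissues and known exceptions, since "kidney specific" would exceed the data.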